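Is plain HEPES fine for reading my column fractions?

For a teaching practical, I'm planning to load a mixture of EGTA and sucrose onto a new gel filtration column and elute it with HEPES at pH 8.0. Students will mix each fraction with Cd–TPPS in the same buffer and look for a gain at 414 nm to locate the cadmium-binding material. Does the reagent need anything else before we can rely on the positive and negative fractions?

Use the reagent as it is. Extra precautions come in when fractions contain protein, as they do with tissue extracts, because protein can move the dye's absorption maximum and may conceal a binder. In that case, 0.1% SDS is the first thing to try. You are putting only EGTA and sucrose through a new column, so no fraction will contain protein. Have the students compare each tube with reagent mixed with elution buffer. Assign the chelator to fractions that gain absorbance at 414 nm, and score the rest as having no detectable binder.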